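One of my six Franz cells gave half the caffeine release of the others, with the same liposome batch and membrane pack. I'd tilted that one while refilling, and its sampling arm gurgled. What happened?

You most likely drew air in through the sampling arm when you tilted the cell, and it settled under the membrane. Caffeine can only cross where liquid touches the membrane, so a bubble covering half the area could roughly halve the release.

If the cell is still assembled, shine a torch up at the membrane and look for a silvery patch. Otherwise, check its curve: a slope that matches the others until that refill and then drops points to trapped air.

If there's no bubble, check two other things:

- The stir bar may have stalled when you moved the cell. Recentre it and resample, and a jump in concentration will indicate poor mixing.
- Receptor fluid may have spilled or leaked, so topping up diluted it. Look for a wet joint or falling level, and reseat the clamp.

Next time, degas and prewarm the medium, and lay the wetted membrane onto a slightly overfilled receptor. Refill slowly through a long blunt needle with the cell upright, and keep samples small enough that air can't enter from the arm. If a bubble appears, tip the cell with the arm uppermost until it escapes, then top up.

Report the five good cells, noting why you excluded the sixth, and repeat it if you need six. If it reads low again without bubbles, check its orifice diameter and receptor volume.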